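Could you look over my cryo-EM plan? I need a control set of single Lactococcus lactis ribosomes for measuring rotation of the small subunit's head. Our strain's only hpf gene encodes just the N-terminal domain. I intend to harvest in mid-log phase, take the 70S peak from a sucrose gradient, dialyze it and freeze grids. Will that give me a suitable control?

Yes, it will. The concern with such controls arises when cells make full-length, long-form hibernation promoting factor (HPF). With that protein present, a dialyzed L. lactis 70S fraction can show many 100S dimers on grids, even from log-phase cultures. Your strain lacks the C-terminal domain through which HPF pairs ribosomes, so a dedicated dimer count is unnecessary. Collect the peak, dialyze it, and make your normal checks of ice thickness and particle density. Then record the data and use them as your monomer control.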